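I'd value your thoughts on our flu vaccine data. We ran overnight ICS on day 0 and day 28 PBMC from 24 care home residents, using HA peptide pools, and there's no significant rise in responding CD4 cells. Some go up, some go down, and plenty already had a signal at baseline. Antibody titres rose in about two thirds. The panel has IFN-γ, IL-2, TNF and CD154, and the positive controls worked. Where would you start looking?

My first suspect is the timing. Circulating CD4 responses to flu vaccine usually peak around days 7 to 14, and in older people a modest boost can be close to baseline again by day 28. The baseline signal is expected after a lifetime of exposure, and antibodies can rise without a detectable change in these cells, so your result may well be real.

With the existing data, though, I'd start with event counts, because changes in both directions often reflect counting noise. A response of 0.03% in 50,000 CD4s is just 15 events, and an apparent doubling can be chance. Subtract each sample's own DMSO background, and count CD154+ cells making at least one cytokine, which is cleaner than any single marker and catches the IL-2 and TNF producers that lack IFN-γ. Then plot each person's change against their antibody fold rise and baseline response, treating this as exploratory.

Next, check whether both visits were thawed and run together. If the changes track run date, viability or the delay getting blood from the home to the freezer, handling is the likely cause. Strong positive controls can survive damage that weakens peptide responses. Also confirm that the pools match that season's strains, and analyse each separately.

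If you have spare vials, repeat six to eight pairs side by side in duplicate. Rest the cells for several hours, use 1 to 2 million per well with each peptide at 1 to 2 µg/ml, add brefeldin A after two hours, and aim to acquire at least 150,000 CD4s. If duplicates differ as much as visits do, precision is your limit.

If the repeat is tight and still flat, try an 18 to 24 hour AIM assay with OX40, CD137, CXCR5 and PD-1, since ICS misses many of the follicular helper cells that support antibody responses. Next season, add a day 7 bleed and stain for ICOS+ CD38+ circulating Tfh cells.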